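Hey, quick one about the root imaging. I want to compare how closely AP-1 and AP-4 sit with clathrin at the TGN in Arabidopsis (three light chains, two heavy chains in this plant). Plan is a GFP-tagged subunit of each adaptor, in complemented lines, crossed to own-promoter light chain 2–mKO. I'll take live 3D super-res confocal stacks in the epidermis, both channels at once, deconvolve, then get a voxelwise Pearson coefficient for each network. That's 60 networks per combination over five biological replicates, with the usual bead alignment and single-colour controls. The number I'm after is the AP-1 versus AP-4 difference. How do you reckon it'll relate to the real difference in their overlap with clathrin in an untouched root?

I'd expect it to track the real difference well in direction and reasonably in relative strength. If AP-1 sits closer to clathrin than AP-4 does in an untouched root, you should get a higher Pearson coefficient for AP-1, and if they're alike you should get similar values.

I did wonder about using just one of the three light chains. For that to mislead you, light chain 2 would have to be largely missing from coats associated with one adaptor while present in those associated with the other. That's unlikely given how coats are built. Light chains bind a conserved region of the heavy chains, adaptors recruit clathrin mainly through the heavy chain, and each coat contains dozens of triskelia with three light chain sites apiece. Even if only a modest share of those sites carries your tagged protein, essentially every coat should be labelled. Untagged light chains will mostly just dim the signal, and you're using the same marker in both crosses.

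The rest of the design supports the comparison. Complementation shows that the tagged adaptors work, and the native promoter limits excess clathrin marker. Simultaneous acquisition stops TGN movement from creating an offset between channels, while the beads and single-colour controls cover registration and bleed-through.

Just read the result as a difference in spatial correlation, since Pearson isn't a percentage of adaptor bound to clathrin. Optical blur makes neighbouring zones overlap a little and noise pulls correlations down, so the gap may be somewhat compressed. Use the same deconvolution settings and region selection for both lines, average the networks within each biological replicate, and report the AP-1 minus AP-4 difference with a confidence interval based on those five replicates. I'd go ahead with the crosses as planned.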